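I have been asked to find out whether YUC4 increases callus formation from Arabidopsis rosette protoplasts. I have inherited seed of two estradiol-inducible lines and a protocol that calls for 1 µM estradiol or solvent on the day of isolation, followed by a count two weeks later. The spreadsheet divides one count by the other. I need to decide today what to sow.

I must sow the parental wild type too, and compare each line with it under every treatment, including no estradiol. These constructs can leak, and a trace of an auxin enzyme may be enough. If leakage already raises callus formation, the spreadsheet divides that benefit away. If induction then overshoots, a helpful gene looks inhibitory.

Each genotype therefore gets an untreated well, plus 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO, at equal cell density with our normal hormones. I'll apply that series at plating and, separately, just before divisions start, probably day 4, since later induction may work better. Those settings have only limited support from YUC1, so I'll watch when my cells divide.

I'll score calli per protoplast plated on day 14, use three isolations as blocks, and correct the genotype comparisons for multiple testing. RT-qPCR will show whether uninduced YUC4 exceeds wild-type levels. If both lines have extra transcript and extra callus without inducer, an insertion effect becomes unlikely.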